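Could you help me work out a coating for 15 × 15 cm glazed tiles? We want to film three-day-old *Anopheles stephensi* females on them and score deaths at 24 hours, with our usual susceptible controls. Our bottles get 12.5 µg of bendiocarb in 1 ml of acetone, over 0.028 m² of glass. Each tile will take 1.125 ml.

You are asking a dose established on one surface to work on another. That can fail, because equal deposits needn't be equally potent. Between bottles and tiles, the large losses occur with insecticides that need the adjuvant MERO, such as clothianidin. For unknown reasons, these can be 10–200 times weaker on tiles, making susceptible mosquitoes look resistant.

Your solution, though, contains only bendiocarb and acetone, and that combination performs similarly on both surfaces at the same dose per area. So simply scale by area.

Your bottle carries 0.0125 mg over 0.028 m², or about 0.45 mg/m². A tile covers 0.0225 m² and therefore needs 10 µg. Make up bendiocarb at 8.9 µg/ml in acetone, spread 1.125 ml evenly on each tile, let it dry, and run your controls as planned.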